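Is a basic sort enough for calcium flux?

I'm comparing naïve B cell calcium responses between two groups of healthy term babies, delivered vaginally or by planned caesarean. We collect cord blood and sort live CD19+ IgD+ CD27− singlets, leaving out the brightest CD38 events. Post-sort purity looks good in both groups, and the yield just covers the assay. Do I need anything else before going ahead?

The standard approach is to sort on IgD and CD27 and rerun an aliquot, whose weakness is that memory cells sharing those markers pass both times. That matters in donors with accumulated memory. Computational CITE-seq gating can then leave a naïve population that is nearly a third memory, fluctuating with disease, although fluorescence sorts seem much cleaner for reasons still unknown. For adult groups, you would check receptor mutations. Only proven contamination would justify extra CD20, CD21 and CD24 gates, which lose cells, lack testing beyond computation and leave disease confounding unresolved.

Your samples, however, are cord blood from healthy newborns. They contain very few memory B cells, so neither group has an appreciable pool to contaminate the gate.

Go ahead with your current sort, without added gates or receptor sequencing. Sort performance differs among labs, so keep checking purity and viability on your own instrument. Match processing times and dye loading across groups, and compare the calcium responses with each baby as one replicate.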